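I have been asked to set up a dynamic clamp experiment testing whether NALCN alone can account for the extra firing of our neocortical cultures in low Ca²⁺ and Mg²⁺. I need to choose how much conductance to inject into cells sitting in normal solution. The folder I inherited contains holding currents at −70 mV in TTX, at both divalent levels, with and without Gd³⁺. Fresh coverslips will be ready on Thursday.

Ordinarily I would divide the Gd³⁺-sensitive shift by −70 mV, but that could give me as little as a third of the real conductance. Low divalents can also bring on an outward current that Gd³⁺ blocks, offsetting NALCN near rest. I might inject too little, see no firing, and wrongly dismiss the channel. That outward current is known from only one preparation, so I need to look in ours.

On Thursday I will keep 1 µM TTX present to exclude sodium window current during the calibration. From −70 mV, I will apply 50 ms pulses covering −100 to −50 mV in 10 mV intervals, without leak subtraction, and average their final 5 ms. Each cell gets 1.1 and then 0.2 mM of each divalent, followed by both solutions with 10 µM Gd³⁺.

My working quantity is D(V) = [I(low) − I(normal)] − [I(low, Gd) − I(normal, Gd)]. A straight line aiming at 0 mV would vindicate the inherited numbers. A much more negative reversal, or a transient outward component around −60 to −50 mV, means I must anchor at −100 mV, where interference appears least. I will not fit through the contaminated points.

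The conductance to inject is then g = D(−100)/(−100 mV), reversing at 0 mV, which delivers 0.7 × D(−100) at rest. I will log the measured D(−70) beside it. Unless D(V)/V flattens at the lowest voltages, g stays unresolved while I try deeper pulses.

I cannot treat g as a ceiling. Expressed NALCN can lose conductance when hyperpolarized, so I could still be nearly threefold low, and deeper pulses could aggravate that. I will inspect the inward currents for decay, remembering that its absence does not prove ohmic behavior. Nonselective block could also inflate g, which calls for a knockdown control. I will therefore inject a range, from below g to about three times g, before judging whether NALCN is sufficient.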